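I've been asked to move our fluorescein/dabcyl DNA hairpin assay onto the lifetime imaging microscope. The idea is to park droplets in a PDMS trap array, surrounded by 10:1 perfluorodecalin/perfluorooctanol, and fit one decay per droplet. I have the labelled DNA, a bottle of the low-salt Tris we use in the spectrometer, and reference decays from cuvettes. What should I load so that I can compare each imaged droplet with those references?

This hairpin's decay is indifferent to low salt versus 150 mM NaCl in a cuvette, yet low salt distorts it in droplets flowing through PDMS in this carrier. My references therefore can't vouch for that bottle. Adding 150 mM NaCl removes the distortion in flowing droplets, so that's my starting point for parked ones. Since the traps are a different arrangement, I'll split one equilibrated sample between array and cuvette and compare decays on the same microscope. I'm loading 1 µM DNA in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2.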